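Calcium imaging of inner-ear hair cells is meant to show how far calcium falls when their mechanical sensing stops. However, the upper cell keeps glowing, probably from dye caught in organelles. Including that region can erase the apparent response, so microscopists measure the lower half separately.

Isotope feeding has a comparable weakness. Trypanosomes make fatty acids from carbon-13 acetate, yet the total shows no enrichment, probably because so much unlabelled fat is already present. With either method, material that stays the same dominates the reading.

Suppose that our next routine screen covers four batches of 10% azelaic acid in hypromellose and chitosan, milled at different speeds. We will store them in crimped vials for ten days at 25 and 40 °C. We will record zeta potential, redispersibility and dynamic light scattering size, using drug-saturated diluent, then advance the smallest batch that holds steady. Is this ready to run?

The size reading also speaks for the majority. Intact nanoparticles take the place of trapped dye and unlabelled fat, while occasional growing crystals are the overlooked change. They probably sink or miss the sampled volume as well, so subtracting a background won't recover them. The screen could promote a batch that has recrystallised.

It therefore needs another test. Micron-sized needles can coexist with good Z-average, polydispersity, zeta potential and redispersibility. Preferring the smallest adds risk, probably because fine particles dissolve and supply larger crystals, faster when warm. Amend the plan as follows.

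1. Redisperse each fresh batch and photograph a fixed number of undiluted fields at 200× and 500× before the slide dries.
2. Log batches with needles over 2 µm as initial failures, and store only the others.
3. Repeat the microscopy after ten days at both temperatures.
4. Reject batches with needles, whatever their size readings. If all fail, try gentler milling and hypromellose near 3%.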